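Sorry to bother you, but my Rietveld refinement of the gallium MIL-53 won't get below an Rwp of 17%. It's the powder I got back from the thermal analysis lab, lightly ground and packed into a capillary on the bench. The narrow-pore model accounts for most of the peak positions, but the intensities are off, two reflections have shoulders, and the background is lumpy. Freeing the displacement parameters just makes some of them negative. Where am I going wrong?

The trouble is probably your sample's water content. Gallium MIL-53 rehydrates quickly on the bench, so you may have a mixture of hydration states. That would explain the shoulders, while unmodelled pore water gives wrong intensities and negative displacement parameters.

Fix those parameters at sensible values and try a two-phase Le Bail fit with hydrated and dry cells. If it works, return to Rietveld and locate the water by difference Fourier. Measure an empty capillary too, since the lumps may just be glass.

For cleaner data, dry unground powder in the capillary under vacuum at about 150 °C overnight and seal it immediately, or let it hydrate fully. Spin it during collection. Also ask how hot the thermal lab took it, because persistent extra humps suggest decomposition or grinding damage, which calls for fresh powder.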